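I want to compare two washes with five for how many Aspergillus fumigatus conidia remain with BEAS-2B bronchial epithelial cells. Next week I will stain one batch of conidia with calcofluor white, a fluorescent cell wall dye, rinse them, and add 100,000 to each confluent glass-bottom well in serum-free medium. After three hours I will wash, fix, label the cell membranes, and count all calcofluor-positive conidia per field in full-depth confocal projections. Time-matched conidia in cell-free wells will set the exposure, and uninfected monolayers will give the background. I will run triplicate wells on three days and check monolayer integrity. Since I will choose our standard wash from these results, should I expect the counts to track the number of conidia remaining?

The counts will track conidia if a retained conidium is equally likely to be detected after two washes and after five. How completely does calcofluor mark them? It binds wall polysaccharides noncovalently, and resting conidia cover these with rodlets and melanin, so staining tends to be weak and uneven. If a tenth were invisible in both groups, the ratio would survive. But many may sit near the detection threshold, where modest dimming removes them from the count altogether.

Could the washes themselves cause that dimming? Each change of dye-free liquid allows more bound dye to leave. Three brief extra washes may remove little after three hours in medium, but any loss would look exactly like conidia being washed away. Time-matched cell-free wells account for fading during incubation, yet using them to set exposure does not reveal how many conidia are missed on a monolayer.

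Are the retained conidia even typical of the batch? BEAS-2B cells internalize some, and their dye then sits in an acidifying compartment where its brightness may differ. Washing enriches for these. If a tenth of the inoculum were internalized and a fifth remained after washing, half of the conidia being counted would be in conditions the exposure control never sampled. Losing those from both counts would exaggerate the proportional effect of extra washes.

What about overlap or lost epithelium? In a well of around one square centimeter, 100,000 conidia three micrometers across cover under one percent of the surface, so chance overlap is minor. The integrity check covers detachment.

That leaves dimming, but have I any reason to think it would make conidia disappear? My example assumed that every internalized spore became invisible, which is far more than a change in brightness. The order of the steps matters here. One batch is stained before it meets the epithelium, so the cells cannot affect how much dye it initially takes up, and an engulfed conidium carries its labeled wall inside. Each spot then only has to exceed background, since its intensity is never used to classify it.

Weak initial staining and three hours of fading will both be apparent in the wells used to set exposure. Dye that stays bound through rinsing and that long soak is unlikely to leave during three more brief washes. Uptake also happens before washing, so it should be alike in both groups and would not reverse their ranking.

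Yes, I expect with reasonable confidence that the counts will track the total conidia remaining, whether attached or internalized. Run the comparison as designed and use it to choose your standard wash.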